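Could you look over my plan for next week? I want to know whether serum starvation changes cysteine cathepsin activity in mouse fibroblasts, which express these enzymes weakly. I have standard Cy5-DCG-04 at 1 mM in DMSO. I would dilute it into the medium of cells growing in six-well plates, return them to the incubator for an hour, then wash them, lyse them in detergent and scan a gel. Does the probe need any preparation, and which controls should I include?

Use the probe straight from your stock. The standard compound is an ethyl ester, which can be troublesome when added to detergent extracts containing little protease. There it may stay unhydrolysed and label many unrelated proteins, so it is worth converting it to the free acid with NaOH beforehand.

Your probe meets living cells, however, and lysis comes afterwards. The ester helps it get inside, where esterases remove the group for you. Hydrolysing it first would be likely to reduce entry. I would proceed as follows.

1. Prepare fed and starved wells at similar density, with independent repeats. Include a competitor well for each condition and a well without probe to reveal autofluorescence.
2. Treat the competitor wells with a cell-permeable inhibitor, such as 10 µM E-64d, for 30 to 60 minutes. Give the other wells the same amount of DMSO.
3. Dilute the probe a thousandfold into medium for a starting concentration of 1 µM. Label for one hour at 37 °C in the dark, keeping the inhibitor present in its wells. Use the same medium for all wells during this hour, since serum may alter how much probe is available.
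4. Remove the medium and wash the cells thoroughly with cold PBS to clear free probe.
5. Lyse directly in hot reducing SDS sample buffer. Rapid denaturation prevents further enzyme labelling after the cells break open.
6. Run equal amounts of protein, scan in the Cy5 channel without saturating the bands, and stain for total protein.
7. Measure only bands that the inhibitor suppresses, normalise them to loading and compare starved with fed cells.

If the signal is weak, try a short series of labelling times and choose the one with the clearest competed bands over background. Bear in mind that labelling in living cells reflects probe uptake as well as enzyme activity.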